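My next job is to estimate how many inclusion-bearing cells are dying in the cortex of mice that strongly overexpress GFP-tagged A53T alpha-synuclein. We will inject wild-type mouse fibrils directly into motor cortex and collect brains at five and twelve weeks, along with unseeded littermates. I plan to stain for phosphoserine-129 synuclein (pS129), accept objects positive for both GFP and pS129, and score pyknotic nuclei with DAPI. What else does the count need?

I should count with and without the pS129 requirement, and split both counts by cell type and week. If a few inclusions lack pS129 and favour pyknotic cells, as can happen in such mice, my rule would discard deaths.

I'll call intense, compact GFP objects with pS129 hidden, using thresholds from the unseeded littermates, then score pS129 and nuclei and compare fractions within each mouse. If the negatives are engulfed debris or condensed GFP, including them would exaggerate death. They therefore need a spectrally separate amyloid dye and inspection for engulfment.

I also need NeuN, GFAP and Iba1. About half of inclusions are neuronal at five weeks, but about 90% are astrocytic at twelve. Neurons last about a week with an inclusion, while non-neuronal cells last over 80 days. Cleared cells leave nothing to count, so a low pooled fraction can conceal heavy neuronal loss.

I'll report both estimates and list unconfirmed negatives separately. If the negatives bind dye, are not engulfed and raise the estimate, I'll try defining inclusions by GFP morphology.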